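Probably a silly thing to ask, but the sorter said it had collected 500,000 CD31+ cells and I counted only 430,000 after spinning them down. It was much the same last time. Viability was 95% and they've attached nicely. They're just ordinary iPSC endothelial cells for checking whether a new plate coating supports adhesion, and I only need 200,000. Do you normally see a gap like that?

Yes, that's normal, and 86% recovery is good. The sorter counts the events it sends towards the tube, but a few cells miss the liquid, stick to the plastic or leave with the supernatant. A manual count can easily be off by 10% too.

With 95% viability, good attachment and more than twice the cells you need, there's nothing to fix. Just base your seeding on the post-spin count, using the same density for the new coating and its control.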